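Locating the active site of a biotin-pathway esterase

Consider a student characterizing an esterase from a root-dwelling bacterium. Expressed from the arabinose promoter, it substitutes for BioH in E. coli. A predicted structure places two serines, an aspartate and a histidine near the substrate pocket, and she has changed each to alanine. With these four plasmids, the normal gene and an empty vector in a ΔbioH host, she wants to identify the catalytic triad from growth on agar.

Her most important choice is the expression level. A few hundred molecules of biotin satisfy a cell, so an overproduced enzyme can lose nearly all its activity and still support growth. Mutants should therefore be judged uninduced whenever the normal gene complements that way.

Prepare selective M9 agar with 0.2% glycerol and 0.05% vitamin-free Casamino acids, and streak every strain on three versions.

1. The scoring plate contains 0.1 U/mL avidin and no inducer.
2. The residual-activity plate contains avidin and 0.02% arabinose.
3. The viability plate contains biotin and no avidin.

On the first, the normal gene must support growth and the empty vector must not. Add the minimum arabinose only if necessary. If every mutant grows uninduced, reduce expression with glucose and recheck the controls.

A serine mutant that needs induction may well lack the nucleophile. Mutants failing on both biotin-free plates are also triad candidates. How often nucleophile mutants can be rescued is poorly established, and instability mimics either pattern, so check folding and assay purified proteins over a dilution series, such as 3 to 100 nM.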